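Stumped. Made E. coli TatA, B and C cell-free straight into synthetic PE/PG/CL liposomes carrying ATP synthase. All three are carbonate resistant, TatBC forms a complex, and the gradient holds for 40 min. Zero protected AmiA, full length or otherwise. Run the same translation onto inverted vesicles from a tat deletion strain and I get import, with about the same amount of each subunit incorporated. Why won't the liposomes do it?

My best bet is that your liposomes lack MPIase, an inner-membrane glycolipid that the deletion vesicles supply. It appears to recruit precursors before TatC checks the signal, and TatABC in energised phospholipids gives essentially no transport without it. I'd consider these causes, in order.

1. MPIase is missing. Request or purify it, and make liposomes with 25% each of MPIase and dioleoylglycerol (which stabilises the gradient) relative to phospholipid. Mix your proteoliposomes with these 4:1, giving about 5% each. Freeze, thaw and sonicate three times, extrude through 0.4 µm pores, and compare with a dioleoylglycerol-only fusion. Rescue is less certain with AmiA and cell-free subunits, so include SufI and also try fusing before translation.

2. TatC is misfolded or misoriented. Neither carbonate resistance nor TatBC association proves the right topology. Test whether the liposomes bind AmiA in a flotation assay, with twin-lysine precursor and Tat-free liposomes as controls, since signal peptides stick to anionic lipid and MPIase-containing membranes. Then compare the accessibility of single cysteines in TatC loops between the two membranes, using an impermeant maleimide. If they differ, reconstitute YidC and SecYEG, separately and together, before translating with SRP and FtsY.

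3. The gradient is the wrong kind. If you measured it with ACMA, you saw ΔpH, whereas E. coli Tat in vitro depends mainly on Δψ. Compare both membranes with oxonol VI after translation, and replace chloride or nitrate with a less permeant anion such as gluconate or sulfate.

4. The subunits are spread too thinly. Equal incorporation over many more vesicles can leave too little TatA alongside each receptor. Try three- and tenfold less lipid, and titrate the TatA template upward.

5. The bilayer is unsuitable. Acyl chain mismatch or residual detergent could impair TatA assembly without causing a leak. Try E. coli polar lipid extract, still adding MPIase, and an extra round of Bio-Beads.

Do the binding and oxonol tests while you source MPIase. Once it is present, no specific binding points to TatBC, while good binding and a good potential point to TatA or its surroundings. Missing signal peptidase isn't the explanation, as you would still expect protected precursor.

If nothing helps, fuse the liposomes with deletion vesicles by freeze-thaw, either before translation or after stopping it and floating them. Rescue only beforehand suggests an insertion problem, while rescue afterwards suggests usable subunits that lack a partner or lipid. Freeze-thaw your working vesicles alongside, so that a negative means something.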